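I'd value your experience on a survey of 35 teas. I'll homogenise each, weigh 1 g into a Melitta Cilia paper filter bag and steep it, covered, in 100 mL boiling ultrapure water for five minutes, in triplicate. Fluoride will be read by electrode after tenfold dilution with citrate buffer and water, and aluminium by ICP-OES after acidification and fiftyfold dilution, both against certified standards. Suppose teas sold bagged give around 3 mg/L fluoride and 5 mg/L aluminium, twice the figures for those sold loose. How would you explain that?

My first thought is particle size, since bagged tea is finely cut and infuses quickly. But you're homogenising everything and steeping the same mass in the same paper, so that advantage should largely disappear. Anything your filter bag adds or retains is also shared by both groups.

Could aluminium be hiding fluoride from the electrode? They do form complexes, but the citrate is there to bind aluminium and release the fluoride. After dilution you have about 0.5 mg/L aluminium, which a citrate buffer should handle easily. Any remaining masking would tend to lower the fluoride reading most in the bagged teas, narrowing the gap. The diluted samples, roughly 0.15 to 0.3 mg/L fluoride and 0.05 to 0.1 mg/L aluminium for ICP-OES, are measurable, and two independent methods show the same doubling.

That points to the leaf itself. Tea plants take up both elements from acidic soil and accumulate them as the leaves age, so mature leaves contain several times as much as buds and young shoots. Loose teas tend to use younger pluckings, while bag blends often include older, coarser leaves. Origin and tea type may contribute, and your survey doesn't measure leaf age directly, but a twofold difference fits comfortably.

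I'd read it as a real difference in raw material: the bagged teas most likely contain more mature leaf, and so release more fluoride and aluminium.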